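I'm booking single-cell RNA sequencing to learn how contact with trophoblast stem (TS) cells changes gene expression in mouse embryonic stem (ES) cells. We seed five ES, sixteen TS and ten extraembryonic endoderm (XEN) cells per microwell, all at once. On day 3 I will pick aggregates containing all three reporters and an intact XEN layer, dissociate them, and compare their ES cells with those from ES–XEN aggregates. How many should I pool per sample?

Before settling pool size, make sure your ES cells actually touch TS. Ten XEN cells can surround the ES cluster during the first day's sorting, because their hold on ES is stronger than that of TS. Such aggregates pass your selection, yet their ES cells have the same neighbours as your controls. You could wrongly conclude that contact does little, and dissociation would erase the evidence.

Run a pilot with four, five, seven and ten XEN, leaving ES and TS unchanged. Low numbers should let TS dock before the coat spreads. This does not hold in every lab and the cutoff is uncertain, so check by imaging on days 1 and 3. Avoid doses that seal the ES early, since extra time rarely reopens it.

For sequencing, pick only structures with a direct ES–TS interface and XEN around both compartments. Divide the ES cells you need by the number recovered per structure to get your pool size. With wild-type lines, seed roughly seven times that many wells, plus a margin.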